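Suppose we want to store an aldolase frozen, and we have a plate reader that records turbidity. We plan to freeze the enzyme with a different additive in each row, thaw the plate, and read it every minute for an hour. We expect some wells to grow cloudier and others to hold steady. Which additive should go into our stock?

A steady well cannot tell you, because aggregates may have formed already and stopped growing. With glutamate dehydrogenase in phosphate, 1 mM hydroxypropyl-β-cyclodextrin flattens the scattering trace while nearly everything precipitates, and protection takes 75 mM. Some other proteins benefit below 1 mM, so our aldolase needs its own measurement. Freeze a wide dose series, including zero, then thaw and centrifuge. Divide supernatant absorbance at 280 nm by that of a matched, never-frozen sample, and subtract from one. That is your precipitated fraction. Take the lowest dose that prevents precipitation.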